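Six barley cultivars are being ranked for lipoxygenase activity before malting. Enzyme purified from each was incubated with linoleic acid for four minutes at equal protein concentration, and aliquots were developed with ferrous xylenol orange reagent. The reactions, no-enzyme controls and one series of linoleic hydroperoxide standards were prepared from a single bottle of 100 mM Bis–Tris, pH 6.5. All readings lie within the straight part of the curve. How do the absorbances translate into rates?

Each reading equals its background plus a response factor times the product concentration. That factor can shift with buffer, pH or hydroperoxide species, so comparisons across those conditions need separate calibrations. Here, every tube shares one buffer at one pH, and the standard matches the product. A single factor, the slope s of the existing curve, therefore applies throughout. Rearranging gives concentration = (sample absorbance − control absorbance) / s. Divide by four minutes to obtain each average rate, and rank the cultivars directly. One curve is all this comparison needs.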